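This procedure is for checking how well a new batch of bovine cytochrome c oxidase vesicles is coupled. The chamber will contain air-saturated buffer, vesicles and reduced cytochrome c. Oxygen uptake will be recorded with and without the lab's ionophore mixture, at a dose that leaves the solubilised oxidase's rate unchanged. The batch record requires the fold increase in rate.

1. Note the substrate. Early slopes understate stimulation in one quinol-dependent nitric oxide reductase because high NO clearly inhibits its vesicles only when uncoupled. This chamber contains no NO, so there is no low-NO window to seek.
2. Use the usual ionophore dose, since it has no effect on the solubilised enzyme.
3. Fit the early linear part of each oxygen trace, because it represents steady turnover.
4. Divide the uncoupled slope by the coupled slope, and enter that respiratory control ratio in the batch record.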